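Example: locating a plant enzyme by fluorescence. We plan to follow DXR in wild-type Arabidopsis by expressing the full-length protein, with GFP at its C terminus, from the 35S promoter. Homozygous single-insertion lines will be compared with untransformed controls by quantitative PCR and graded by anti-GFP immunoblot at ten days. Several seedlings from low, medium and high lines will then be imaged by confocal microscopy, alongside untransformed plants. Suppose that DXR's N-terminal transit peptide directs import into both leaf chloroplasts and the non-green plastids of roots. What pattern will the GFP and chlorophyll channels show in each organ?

The fusion is made in the cytosol, and its destination is set by the transit peptide at its N terminus. Placing GFP at the other end leaves that peptide free to engage the plastid import machinery. After import, the peptide is removed and DXR remains joined to GFP in the stroma. The 35S promoter is active in both leaves and roots, so both should contain the fusion.

We might wonder whether GFP could misfold or inactivate DXR. To change which organelle lights up, it would have to prevent import, but proteins cross the plastid envelope largely unfolded, and targeting does not require catalytic activity. Even an inactive fusion would reach the same organelle. These plants also retain their own DXR, so plastid development does not depend on the fusion working. Activity would matter for rescuing a mutant, but it does not alter this prediction.

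The red channel depends on chlorophyll, which is abundant in leaf chloroplasts and essentially absent from non-green root plastids. Untransformed seedlings establish the background in each channel, including any green autofluorescence from root cell walls. Signal should strengthen from low to high lines, broadly following the immunoblot, and the low lines will give the most faithful view of fine detail because abundant fusion can form bright clumps within plastids.

In leaves, then, GFP will appear within the same oval bodies, roughly 5 µm across, that show red chlorophyll fluorescence, giving overlapping signals in the merged image and little GFP in the cytosol or nucleus. In roots, GFP will mark smaller, scattered, round or elongated plastids, while the chlorophyll channel remains essentially dark.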